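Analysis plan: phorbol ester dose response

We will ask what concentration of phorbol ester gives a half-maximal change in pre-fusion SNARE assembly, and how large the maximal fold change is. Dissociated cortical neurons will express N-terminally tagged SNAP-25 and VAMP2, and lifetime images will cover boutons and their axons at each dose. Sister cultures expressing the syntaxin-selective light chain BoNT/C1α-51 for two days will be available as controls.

Baseline. All bound fractions will be referenced to donor-only boutons from the same preparation. This choice matters most for the fold change. After syntaxin cleavage, these neurons lose their shaft FRET, but their boutons still show about 12–16% binding. That is about as large as the entire pre-fusion estimate we aim to track, so using silenced boutons as a blank would badly distort any ratio built on it.

The analysis will proceed in this order.

1. We will fix the free-donor lifetime from the donor-only sample and fit bound fractions in cells with matched, near-endogenous acceptor expression.
2. We will verify that light-chain-treated shafts are at the donor-only level. If they are higher, we will troubleshoot cleavage before using those cultures. Where untreated shafts have little signal to lose, substrate immunostaining will provide the check.
3. In toxin-free cultures, we will calculate P = bouton bound fraction − adjacent shaft bound fraction. Shaft FRET comes from post-fusion cis complexes, so P estimates the pre-fusion pool. Without drug it should average roughly 10–14 percentage points.
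4. Because individual boutons scatter widely, we will average P within each culture before forming ratios.
5. The subtraction assumes that boutons and shafts carry equal cis levels, and a drug that increases exocytosis might upset this. We will examine that in parallel cultures with C-terminal tags on syntaxin and VAMP2, which report cis complexes. If the compartments diverge, we will describe P only as a bouton-minus-shaft difference.
6. We will fit mean P against concentration to obtain the half-maximal dose, and divide the plateau by vehicle P for the fold change.

Any excess over donor-only in silenced boutons will be tabulated as toxin-resistant FRET. We will not equate it with release-ready vesicles, since it persists without release, or call it binary without further evidence, such as persistence in a syntaxin knockout. The dose-response fit will use toxin-free cultures and the donor-only zero.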